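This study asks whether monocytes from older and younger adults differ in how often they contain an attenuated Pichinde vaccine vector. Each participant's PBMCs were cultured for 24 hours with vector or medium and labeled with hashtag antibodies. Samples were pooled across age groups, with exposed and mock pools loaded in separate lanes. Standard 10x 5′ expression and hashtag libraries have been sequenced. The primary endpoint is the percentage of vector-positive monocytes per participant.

A quick assessment would wrongly declare this endpoint unmeasurable because Pichinde RNA has no poly(A) tail. The stock oligo-dT primer nevertheless recovers it, typically in about a third of monocytes after a day, so no custom priming is planned.

We will realign the existing reads to a human reference extended with annotated NP, GP, L, Z and transgene coding sequences. After demultiplexing, we will divide each participant's monocytes with any vector count by their total monocytes, separately for each condition. Appreciable background in mocks, exposed lymphocytes or empty droplets will prompt a stricter threshold.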